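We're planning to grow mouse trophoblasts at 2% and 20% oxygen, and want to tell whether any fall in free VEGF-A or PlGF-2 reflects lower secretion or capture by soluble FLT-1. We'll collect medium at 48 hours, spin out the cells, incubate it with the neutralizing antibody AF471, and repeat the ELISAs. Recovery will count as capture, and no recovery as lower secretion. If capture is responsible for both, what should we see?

You are choosing between two explanations by trying to reverse one of them. A failed reversal is informative only when the reagent is capable of undoing the process, and that has to hold for each substance measured. Otherwise the rival explanation wins by default.

Here the rival is lower secretion, and it could win undeservedly for PlGF-2. Even if both factors are captured, I suspect that you'd see some VEGF-A return and little or no PlGF-2. That is the pattern of release AF471 gives with the mouse ligands on immobilized FLT-1. Its basis is unknown and it may differ in medium, but you could spend months chasing a secretion defect that doesn't exist.

An antibody can be neutralizing and still pry off just one of two ligands that bind overlapping sites. So establish what yours does to existing complexes before reading anything into a lack of recovery. Give blocked, FLT-1-coated wells two hours with either ligand at 2 ng/ml. Add AF471 or isotype around your working dose for about six hours, without changing the ligand concentration. Wash, and detect with biotinylated anti-ligand antibody and streptavidin-HRP. A displaced ligand should give less signal than its isotype control. If PlGF-2 doesn't, drop the recovery rule for it and measure PlGF-2–FLT-1 complexes directly at both oxygen levels.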